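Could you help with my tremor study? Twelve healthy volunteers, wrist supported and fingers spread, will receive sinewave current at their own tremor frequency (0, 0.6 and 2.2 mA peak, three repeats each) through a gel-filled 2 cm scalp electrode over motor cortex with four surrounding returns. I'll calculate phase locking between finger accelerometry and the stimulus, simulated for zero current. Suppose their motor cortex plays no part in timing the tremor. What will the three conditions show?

My first thought is that, with no cortical role in timing, all three conditions should give chance phase locking. But that requires cortical stimulation to be the only relevant difference between current and no current, and it isn't. The scalp experiences a much stronger field than the brain, particularly with a small electrode and nearby returns. If 2 cm is the diameter, 2.2 mA gives about 0.7 mA/cm², ample to excite cutaneous nerves. Their rhythmic input arrives at the tremor's own frequency and can reach brainstem, cerebellar and spinal circuits without motor cortex setting the timing. An oscillation needs only a small nudge at its own frequency to develop a preferred phase, so I expect this to matter. The zero-current condition has no such input to cancel it.

I also wonder whether matching frequencies produces locking by itself. Over a finite recording it does give a value above zero, but the simulated sinewave shares that bias, provided its frequency is chosen the same way and the recordings are equally long. That part should cancel.

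I therefore expect baseline locking at zero, a small and possibly undetectable increase at 0.6 mA, and the clearest, though still modest, increase at 2.2 mA. This could look just like dose-dependent cortical entrainment. To separate the routes, I would repeat the stimulation with the scalp topically anaesthetised and add sensation-matched stimulation away from the head. Locking that weakens with anaesthesia and appears at the remote site would point to peripheral nerves.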